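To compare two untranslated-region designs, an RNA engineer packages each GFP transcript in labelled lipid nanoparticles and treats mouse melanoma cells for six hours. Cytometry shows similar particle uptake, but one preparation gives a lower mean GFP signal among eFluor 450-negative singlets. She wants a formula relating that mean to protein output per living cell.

The background-subtracted mean is a weighted average. If a fraction h of gated cells is particle-damaged and silent, the observed mean equals (1 − h) times the healthy mean. Unequal damage can therefore imitate unequal transcript performance. Matching uptake offers no reassurance, because damaged cells load almost normally, and eFluor 450 may admit around half of them.

That estimate is unverified in melanoma cells. Trace loaded, GFP-negative events back to scatter and test any low-forward-scatter group with propidium iodide/Annexin V. Then compare designs within the stain-negative main population, reporting damage alongside.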